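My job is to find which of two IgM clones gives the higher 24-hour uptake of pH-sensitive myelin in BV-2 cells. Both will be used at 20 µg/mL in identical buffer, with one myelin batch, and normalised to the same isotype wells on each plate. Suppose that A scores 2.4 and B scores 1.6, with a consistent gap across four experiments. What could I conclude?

Labelling differences between batches can't explain it, since there is only one batch.

I am, however, scaling by a treatment that might be active, and a lowered divisor inflates every score. Control IgM can drag myelin uptake beneath vehicle, so a claim that either clone stimulates would need a vehicle comparison.

But I'm only asked which is higher, and both share their divisor. Dividing A/control by B/control leaves A/B. Even if the isotype halved uptake, both scores would double, with their order and proportion intact.

I'll keep the design, calculate A/B within each experiment, and take an interval from the log ratios. If it lies above 1, I'll report that A gives about 1.5 times the uptake signal of B.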